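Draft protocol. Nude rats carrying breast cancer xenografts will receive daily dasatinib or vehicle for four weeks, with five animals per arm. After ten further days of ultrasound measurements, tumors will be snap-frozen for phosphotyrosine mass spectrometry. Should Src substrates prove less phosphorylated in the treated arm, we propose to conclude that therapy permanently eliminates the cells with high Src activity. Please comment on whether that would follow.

Comments. The draft treats any difference that outlasts dosing as permanent. Yet a tissue exposed for weeks may recover far more slowly than the blood clears, and one collection cannot tell slow recovery from none. Day ten could fall within that lag, so you might report a temporary suppression as the loss of a cell population.

In mouse xenografts, Src family kinases, their substrates and other dasatinib targets can remain underphosphorylated one to three weeks after a long course. Altered cell composition, retained drug and adaptation are all unproven explanations. In rats the persistence is only a suspicion, but you cannot assume that signaling would have rebounded by your harvest. Please amend as follows.

1. Collect five tumors per arm at the last dose, at day ten and, if humane limits allow, beyond three weeks.
2. Express each site relative to its matched vehicle mean. A fading decrease would argue against permanence.
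3. Measure dasatinib in the tumors, and examine their cell composition.
4. With day ten alone, claim only that phosphorylation is still reduced.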